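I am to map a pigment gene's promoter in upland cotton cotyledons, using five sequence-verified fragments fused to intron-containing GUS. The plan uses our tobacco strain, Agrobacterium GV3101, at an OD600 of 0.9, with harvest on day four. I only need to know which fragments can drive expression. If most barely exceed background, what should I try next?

Most people would suspect the cloning, but the sequences are verified. I'm more interested in the delivery routine, borrowed from one living tissue for another. Tissues react to preparation in their own ways, and the result is easily credited to the specimen. Square cuts that mouse retina tolerates can silence chick retina, probably through slight injury.

My borrowed habit is the strain, and I could end up calling working fragments dead. The retina only tells me where to look, though. In cotton the gentlest strain gives the least signal, and why the strains differ is unknown.

LBA4404 gives about ten times the activity of GV3101 and four times that of EHA105, on limited evidence, so I'll move every construct into it, including a promoterless control. It also provokes more wound transcription, as does Silwet L-77, which I'll leave out. I'll compare the wound marker GhWRKY40 in inoculated and untreated seedlings. If an important difference depends on defence motifs, I'll repeat that pair in EHA105 with 0.01% Tween 20.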